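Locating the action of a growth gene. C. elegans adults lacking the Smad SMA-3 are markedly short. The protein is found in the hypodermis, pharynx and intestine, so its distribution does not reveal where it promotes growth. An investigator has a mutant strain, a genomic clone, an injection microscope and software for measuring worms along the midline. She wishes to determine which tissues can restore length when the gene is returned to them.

The most consequential choice is the hypodermal promoter, and elt-3 should be tried first. The familiar collagen promoters rol-6 and dpy-7 can correct a collagen defect yet leave a Smad mutant as short as before. Transcription that rises and falls with molting might explain this, but the idea has not been tested.

1. Begin with a null allele where available, as a missense product may hinder rescue.
2. Establish the attainable gain with the coding cassette under its native promoter. Preserve small introns, remove large ones that could harbor enhancers, and confirm that any tag is harmless.
3. Inject each tissue's constructs separately. For the pharynx, supplement myo-2, which covers only muscle, with marg-1 for marginal cells.
4. Co-inject hypodermal and pharyngeal constructs, including any that failed singly. This takes no further cloning. An apparently inactive construct can lift modest pharyngeal rescue to near the native level, so exclude no tissue before this test.
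5. Recover several lines per condition. Select fluorescent animals as larvae so that adult size cannot influence the choice.
6. Grow synchronized animals at 20°C and measure them 96 hours after egg laying. Repeat at about 120 hours, when all are laying, because the earlier maturity of rescued worms exaggerates the first estimate.
7. Express each line's percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with the native control. Expect elt-3 rescue to be incomplete.
8. If a non-hypodermal driver rescues, look for stray hypodermal expression in long-exposure reporter images. Verify also that it fails to rescue a dpy-7 mutant when driving dpy-7.

A positive result shows that a tissue can contribute, but does not establish a normal requirement. The promoter ranking is also tentative: laboratories report differing outcomes, and dpy-7 has sometimes succeeded. Check it by comparing drivers with an identical cassette and allele.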